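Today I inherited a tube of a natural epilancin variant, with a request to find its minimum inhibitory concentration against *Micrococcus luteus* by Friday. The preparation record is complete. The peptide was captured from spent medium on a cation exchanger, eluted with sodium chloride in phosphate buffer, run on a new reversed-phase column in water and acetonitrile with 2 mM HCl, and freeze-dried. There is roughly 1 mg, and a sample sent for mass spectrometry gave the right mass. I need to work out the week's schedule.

My first question is whether the powder can go straight into water. Strongly cationic lantibiotics that have been through trifluoroacetic acid retain trifluoroacetate after drying, and with epilancins that can push the MIC well up. In that event I would need at least three overnight lyophilizations from dilute HCl, and Friday would be doubtful.

This record, however, runs from medium to tube without any TFA. The peptide is natural, so there was no resin cleavage to introduce it, and the column was run with HCl. I already have the chloride salt and can follow the normal routine.

On Monday I will take up the solid in sterile water and determine the peptide content, since weighing also counts chloride and bound water. I will freeze small aliquots and streak out the indicator strain.

On Wednesday, once I have colonies, I will prepare twelve doubling dilutions in broth, starting at 40 µM, with 100 µL per well and three replicates. Each well then gets 100 µL of cells at 2 × 10⁵ CFU/mL. That halves everything, so the peptide spans 20 to roughly 0.01 µM. I will add peptide-free and cell-free controls, and spread some diluted inoculum on agar to verify the count. The plate goes in at 30 °C, which suits this organism.

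On Thursday I will read it at 24 hours, as long as the peptide-free wells have grown properly and the blanks have stayed clear. The MIC is the smallest concentration that prevents visible growth. I will also start a second plate from a separate cell suspension.

On Friday I will read the repeat and report both values, along with the medium, temperature, incubation time and salt form. If they fall within one doubling of each other, I will regard them as agreeing.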